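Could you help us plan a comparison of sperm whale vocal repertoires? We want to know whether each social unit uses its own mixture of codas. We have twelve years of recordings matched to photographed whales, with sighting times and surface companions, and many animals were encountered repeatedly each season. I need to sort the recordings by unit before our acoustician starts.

Most people would begin by linking whales identified within two hours of each other in at least two years, then pooling each set's recordings. Those links are permanent, however, so slowly merging units can receive one label and their repertoires get blended. Checking for a lone connecting link misses this once several animals have mixed.

Use those sets as drafts. In every well-covered season, score each pair as 2x/(a+b), with x the days they shared a cluster and a and b their respective days identified. Partition each set's annual network using eigenvector-based modularity, taking about 0.3 or more as a sign of subdivision. Follow how many days the parts spent together and apart across seasons.

If separate parts became progressively and lastingly inseparable, retain both units and mark recordings as before, during or after the merger. If they alternated between company and separation, use one unit with module labels. Poorly covered seasons cannot establish unity. Few such histories are documented and no firm boundary exists, so have your acoustician compare repertoires both ways.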